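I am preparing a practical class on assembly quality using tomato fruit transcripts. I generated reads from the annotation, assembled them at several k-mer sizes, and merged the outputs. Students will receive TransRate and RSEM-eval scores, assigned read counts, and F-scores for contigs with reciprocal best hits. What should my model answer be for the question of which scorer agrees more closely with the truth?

Your model answer should contain two comparisons. Merged assemblies often hold accurate contigs nested inside longer ones. Probabilistic read assignment can leave these with nothing, so they receive bottom scores, whereas the F-score ignores redundancy. A single correlation can thus favour a tool mainly for how it treats these contigs.

Have students plot each score against F and look for a low band reaching into high accuracy. They should flag TransRate's minimum and, as a starting rule, RSEM-eval values of zero or less. Ask them to verify that accurate flagged contigs have almost no reads and lie inside other contigs, because misassemblies also score badly.

Next, they should compute both Spearman correlations on the whole matched table, averaging tied ranks, and again after dropping rows flagged by either tool. Require the two analyses side by side, with flagging rules, counts, and a paired bootstrap interval for each difference.

Give credit for naming a winner only when both analyses support it. If the order flips, the right answer is that it depends on the bottom-scored contigs.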